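A ranking made under one condition partly measures how well that condition suits each entrant. I keep meeting this in my reading.

Pectate lyases, which break down plant cell walls, are ranked by how much they soften injected leaves. Their preferred acidities vary widely, so a common buffer can leave a powerful enzyme doing almost nothing.

Then there are fly motor nerves, which boost transmitter release to offset a partial block of muscle receptors. Some gene disruptions abolish the boost in low calcium but spare it at natural levels. The reason is unknown, but as with the enzymes, an ability seems missing when it is merely conditional.

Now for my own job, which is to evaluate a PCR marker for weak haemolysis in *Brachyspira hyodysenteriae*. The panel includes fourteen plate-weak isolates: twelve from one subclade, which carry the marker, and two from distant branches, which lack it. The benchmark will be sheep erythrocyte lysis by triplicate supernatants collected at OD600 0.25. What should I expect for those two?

My benchmark gives unrelated strains just one setting in which to perform, so it can't separate inability from a poor fit to that setting. For pH or calcium, I should read culture density, though I can't assume a common mechanism. Both isolates may well read weak, and I'd then count them as failures of the PCR, perhaps unjustly.

In this species, an isolate can be weak on plates and at 0.25, yet as haemolytic as the strong reference at about 0.55. Lying outside the weak lineage makes these two the first to suspect. The evidence is too thin to give odds, and either could be independently weak.

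I'll add a harvest at 0.55, starting with those two and a subclade member, with strong and weak controls at each density. Any isolate that draws level goes down as strong in capacity and density dependent. I won't relabel from the tree, since that would test genotype against genotype. Only isolates that stay clearly low at both densities will count as weak when I score the PCR.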